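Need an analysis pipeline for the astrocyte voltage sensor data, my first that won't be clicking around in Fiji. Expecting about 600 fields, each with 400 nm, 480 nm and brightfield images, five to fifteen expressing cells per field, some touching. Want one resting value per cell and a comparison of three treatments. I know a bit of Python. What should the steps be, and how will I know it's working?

I'd use Cellpose for segmentation, scikit-image for measurement, pandas for the results and napari for viewing. Write one function that processes one field, develop it on about 20 fields spanning treatments and days, then freeze the settings and run all 600. Keep a spreadsheet linking each field to its coverslip, culture and treatment.

First subtract the camera dark image, flat-field each fluorescence channel separately and check their alignment. Segment the sum of the two channels, so detection depends less on voltage, and keep brightfield for judging health. If Cellpose merges touching astrocytes, correct some masks and retrain it. Thresholding with watershed is simpler, but works best on well-separated cells.

Then reduce each mask to a narrow band following the membrane at 480 nm, dropping shared borders and stretches touching internal spots in either channel. With GFP-based sensors, internal compartments can be dark at 480 nm yet bright at 400 nm, making whole cells read variably too depolarized. That signal comes from the sensor, so subtracting autofluorescence won't remove it. Flat astrocytes often lack a clean rim, in which case use their thin, spot-free periphery.

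Next subtract local background in each channel and measure both through that same band. Divide the summed intensities (480 over 400), since averaging pixel ratios amplifies noise. Save one row per cell with its ratio, intensities, background and area, and flag saturated, very dim or cut-off cells using rules set blind to treatment. Report ratios unless you have a calibration from the same setup and masking rule.

To know it's working, save outline overlays on both channels for every field and inspect a random 50. How much internal signal matters in astrocytes is uncertain, so vary the band width, and narrow it if including more interior lowers the ratio. Measure about 30 cells in Fiji too, expecting ratios to agree within a few percent. Plot ratio against brightness, position and acquisition order, where trends suggest background or expression effects, uneven illumination and drift, respectively. If you're still collecting, include untransfected cells to measure autofluorescence and a high potassium control, which should shift the ratio in the depolarizing direction.

For the comparison, your sample size is the number of independent cultures. Average by coverslip, then by treatment within each culture, and run an ANOVA with culture as a block, followed by Tukey comparisons. A mixed model is better if the design is unbalanced. Plot the culture means over the individual cells, and check that exclusion rates are similar across treatments.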